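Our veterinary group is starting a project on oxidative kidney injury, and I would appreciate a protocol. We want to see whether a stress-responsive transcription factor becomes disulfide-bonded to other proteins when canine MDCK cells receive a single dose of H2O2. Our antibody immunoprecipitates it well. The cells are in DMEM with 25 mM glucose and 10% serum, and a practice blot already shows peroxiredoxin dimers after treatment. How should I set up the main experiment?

Build it around two growth media. Keep your present cultures, and adapt a second set to DMEM with 5.6 mM glucose, leaving them in it for the peroxide dose. Test adaptation from one night to several days. A switch to saline at dosing is no substitute.

Your peroxiredoxin result does not clear the current medium, because 2-Cys peroxiredoxins dimerize readily even in high glucose. Other complexes can stay hidden there, perhaps because extra NADPH speeds their reduction. The precedent is only tagged p53 in one human line, so your comparison will show whether it extends to dog cells.

For each medium, prepare an untreated dish, a peroxide dose series and a diamide control starting at 200 µM. Begin with 15-minute exposures. Incubate intact cells in PBS containing 100 mM N-ethylmaleimide for five minutes at 37°C, then lyse in buffer with 100 mM iodoacetamide. Divide each immunoprecipitate between reducing and non-reducing lanes. Sharp, peroxide-dependent upper bands confined to the non-reducing lanes indicate complexes. Record the glucose level beside every result.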